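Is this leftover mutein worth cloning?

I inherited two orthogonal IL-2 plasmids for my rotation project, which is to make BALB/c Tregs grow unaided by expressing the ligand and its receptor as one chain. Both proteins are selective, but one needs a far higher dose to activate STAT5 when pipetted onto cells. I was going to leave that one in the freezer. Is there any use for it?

Yes, it may make the better fusion. With constant tethering, a weak ligand can keep signaling while a potent one leaves cells looking starved. Clone both, each with several linkers, because the best linker depends on the ligand. Withdraw cytokine alongside fed and starved controls, then divide each construct's reporter-positive fraction on day five by that on day one. Choose by that enrichment, confirmed with Bcl-2 and dye dilution, since a lone phospho-STAT5 reading can mislead. Evidence for this reversal is thin, so compare them directly before discarding either.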